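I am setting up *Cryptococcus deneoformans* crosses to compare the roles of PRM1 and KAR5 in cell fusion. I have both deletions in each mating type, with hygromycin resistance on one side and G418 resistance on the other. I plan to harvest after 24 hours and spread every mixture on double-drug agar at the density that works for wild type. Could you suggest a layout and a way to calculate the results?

The customary calculation treats double-resistant colonies as fusion events, which overlooks products that never grow. Both your deletions could therefore look fusion defective. Although this species can form dikaryons, its nuclei often fuse early, and kar5 crosses may yield only a quarter to a third of normal counts despite fusing well.

For each gene, run one-mutant and two-mutant crosses beside wild type, without expecting a normal partner to rescue kar5. Include three- to fourfold heavier platings and pilot the dilutions, since few backgrounds support that estimate. Calculate R by dividing double-resistant by drug-free counts, correcting for dilution, and normalizing to wild type.

Most importantly, label one parent fluorescently and score transfer in about 100 pairs with conjugation tubes at harvest. That fraction relative to wild type is F. Expect low F when both parents lack PRM1, but F near one without KAR5. Given equal pairing, R/F approximates relative outgrowth.

Confirm early karyogamy in wild type by finding both parental nuclear colors in one nucleus, then check whether kar5 products retain separate nuclei and stall.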